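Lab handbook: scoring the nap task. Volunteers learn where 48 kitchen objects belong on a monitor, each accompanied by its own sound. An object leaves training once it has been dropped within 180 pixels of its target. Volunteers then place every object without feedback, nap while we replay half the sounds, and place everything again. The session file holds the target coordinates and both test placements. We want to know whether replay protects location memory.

The usual score is distance from the target, corrected for pre-nap error, and it can hide much of the forgetting that replay might prevent. Our generous criterion lets people retain a slightly wrong position, which is presumably what the sound reactivates. If an object starts 120 pixels off and slips 50 sideways, it ends 130 off. Subtraction registers just 10 pixels, and a baseline covariate cannot recover the lost direction either.

1. Exclude objects whose pre-nap error is over two standard deviations above that volunteer's mean, because guesses make meaningless reference points. Match the remaining cued and uncued objects on pre-nap error so that they start level.

2. Score each object against the volunteer's own earlier answer. This is the essential step. With target (xs, ys), pre-nap placement (x1, y1) and post-nap placement (x2, y2), compute drift = sqrt((x2 − x1)² + (y2 − y1)²) and error = sqrt((x2 − xs)² + (y2 − ys)²). Prespecify drift as primary and error as secondary.

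3. Before comparing conditions, pool them and confirm that mean drift is below mean error for most volunteers. If it is not, rely on error, since the initial offsets may be mostly response noise.

4. Subtract each volunteer's mean cued drift from their mean uncued drift, and test these differences against zero. Positive values indicate stabilization.

5. Check the influence of wild guesses, which can dominate means. Fit a two-dimensional Gaussian around the reference point mixed with a uniform density of 1/screen area, pooling volunteers if trials are few. Call placements remembered when the Gaussian is more probable. Compare those rates between conditions, using each reference point in turn.

6. Report both scores, because a stable memory can be wrong. Evidence that drift detects cueing more sensitively is still tentative. Prefer error if your question concerns correctness or your protocol shows the targets again after baseline.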